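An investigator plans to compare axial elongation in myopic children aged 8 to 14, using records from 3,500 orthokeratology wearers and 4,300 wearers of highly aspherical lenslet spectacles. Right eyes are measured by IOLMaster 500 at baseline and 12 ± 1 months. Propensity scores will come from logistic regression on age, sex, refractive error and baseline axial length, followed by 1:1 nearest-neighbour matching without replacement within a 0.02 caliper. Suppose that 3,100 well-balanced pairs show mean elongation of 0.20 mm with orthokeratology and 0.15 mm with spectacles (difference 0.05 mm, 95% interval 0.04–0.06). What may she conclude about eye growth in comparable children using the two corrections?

Propensity matching pairs children who had similar probabilities of receiving orthokeratology, given their age, sex, refractive error and baseline axial length. The caliper excludes those without a close counterpart, so the comparison describes the kinds of children represented in both treatment groups.

Here, matching leaves out 1,600 of 7,800 children, about a fifth. Could that selection have created the difference? It uses only baseline characteristics, without reference to subsequent elongation, and the resulting pairs are well balanced. Moreover, 800 of the exclusions are unavoidable in 1:1 matching because the spectacle group is larger, and 89% of orthokeratology wearers are retained. The exclusions limit extension to children unlike those matched, but they give no reason to distrust the comparison among comparable children, which is her question.

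She may conclude that, among children similar on these four characteristics, **highly aspherical lenslet spectacles were associated with about 0.05 mm less axial elongation over one year than orthokeratology** (95% interval 0.04–0.06 mm). Elongation of 0.15 mm against 0.20 mm is about a quarter less, and the narrow interval makes chance an implausible explanation. The slight central corneal thinning caused by orthokeratology shortens measured axial length, so it would tend to understate this gap and cannot account for it.

The absolute advantage is modest, corresponding to roughly 0.1 dioptre over the year. As with any comparison from clinical records, she should report it as an adjusted association, since treatment was not randomised. It applies to matched children aged 8 to 14 over their year of follow-up, in whom average eye growth was somewhat slower with the spectacles.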